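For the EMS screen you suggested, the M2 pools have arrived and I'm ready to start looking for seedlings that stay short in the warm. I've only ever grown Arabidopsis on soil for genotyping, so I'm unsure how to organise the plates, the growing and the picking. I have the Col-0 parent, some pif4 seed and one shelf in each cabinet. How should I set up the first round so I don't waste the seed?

Start with a pilot of Col-0 and pif4, and only sow M2 once they separate clearly in the warm. Use half-strength MS with 0.8% agar, bleach-sterilise the seed, seal with micropore tape and stratify for three days. Grow for four days at 21 °C, then four at 27 °C, in about 100 µmol white light, continuous or long days. Keep the cool start, because Col-0 warmed from germination in this light can stay short and look like your mutants.

Keep pools separate and reserve half of each. Sow about 150 spaced seeds per square plate, with both controls, aiming for 1,000 to 2,000 per pool in weekly batches.

Pick short seedlings with healthy cotyledons and roots, let them recover at 21 °C, then move them to covered soil. Record their pools, since picks from one may be siblings. Harvest individually and retest the M3 at both temperatures with the same light and schedule, keeping lines that look near normal when cool.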